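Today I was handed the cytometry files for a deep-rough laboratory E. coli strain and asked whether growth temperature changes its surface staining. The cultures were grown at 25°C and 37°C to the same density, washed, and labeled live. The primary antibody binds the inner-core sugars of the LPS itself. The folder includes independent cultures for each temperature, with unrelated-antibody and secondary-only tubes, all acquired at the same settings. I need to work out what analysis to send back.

Each fluorescence value comes from antibody bound to whatever antigen stayed on a cell through the spins and washes. I therefore need to ask whether this antigen could have been left behind in the supernatant. If I were measuring a loose capsule with free amino groups on a strain like this, I would distrust faint live staining and request a repeat with dilute formalin added before washing.

But this antibody sees the inner core, which is covalently joined to lipid A and forms part of the outer membrane. There is no loose target to secure, so I can use the files as they are.

I will gate all samples consistently and check that the unrelated antibody gives only background. For every culture I will take the stained mean minus its secondary-only mean, then compare temperatures with cultures as my replicates. I will also look at scatter, since larger cells can bind more antibody. My reply will give the difference and its uncertainty, described as accessible core epitope per cell.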